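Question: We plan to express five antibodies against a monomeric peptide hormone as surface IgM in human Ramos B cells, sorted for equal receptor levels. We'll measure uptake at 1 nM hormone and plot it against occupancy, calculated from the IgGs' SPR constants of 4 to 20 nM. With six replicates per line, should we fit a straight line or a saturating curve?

Best answer: Unequal expression would be most readers' first objection, but your sorting covers that. Look instead at the horizontal axis, which is borrowed from a different version of the protein. When a property is carried from one setting into another, even the order of the values may be wrong, and replicating the outcome won't repair it.

You are letting soluble IgG speak for membrane IgM. With insulin, that substitution can reverse the order of similar clones despite matched receptor levels, for unknown reasons. The evidence is slim, so for your hormone this is only a suspicion. If it applies, you might conclude that uptake is unrelated to occupancy simply because your points are misplaced.

Measure occupancy on the Ramos lines before choosing a curve. Keeping the cells cold to limit uptake, titrate singly labeled hormone from below 1 nM to saturation. Subtract the signal from a nonbinding receptor and divide by the saturated value. Also chase bound label with excess unlabeled hormone to obtain half-lives. Then plot uptake against the measured occupancy at 1 nM, even where it contradicts SPR.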